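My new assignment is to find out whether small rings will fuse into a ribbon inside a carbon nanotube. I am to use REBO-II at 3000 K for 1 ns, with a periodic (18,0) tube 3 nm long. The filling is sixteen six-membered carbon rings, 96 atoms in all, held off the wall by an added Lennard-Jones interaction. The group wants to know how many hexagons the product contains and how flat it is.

Does the potential need adjusting before I start? It does when the guests are cyclic hydrocarbons. In a nanosecond at this temperature, their bound hydrogen prevents complete fusion, and the remedy is to raise the attractive C–H exponent from 1.4344 to 1.54 Å⁻¹. That takes care, because going slightly further can give clumps or cages.

But sixteen rings of six carbons account for all 96 guest atoms, and a periodic tube has no ends to cap. There is no hydrogen anywhere in this system. The C–H term will never be evaluated, so changing its exponent would leave every force the same. I can set this up in the ordinary way.

First, I will build the tube and place the rings inside without overlaps, checking across the periodic boundary too. I will prepare three different packings so that the answer doesn't rest on one arrangement.

Second, I will load the standard REBO-II parameters, add the specified Lennard-Jones interaction between guests and wall, and minimize each starting structure.

Third, I will run each packing at 3000 K for 1 ns, saving coordinates regularly and confirming that the tube stays intact.

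Fourth, I will work out which guest carbons are bonded and count the hexagons among them, leaving out the wall. I will also check whether those hexagons belong to one connected piece.

Fifth, I will fit a plane to the guest atoms and average their absolute distances from it. I need this alongside the ring count because a curled or closed product can contain plenty of hexagons.

Hydrogen-free carbon can form a flat ribbon with defects, so imperfect rings would be no reason to suspect the setup. I will run all three packings with unmodified REBO-II and report both measures for each.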